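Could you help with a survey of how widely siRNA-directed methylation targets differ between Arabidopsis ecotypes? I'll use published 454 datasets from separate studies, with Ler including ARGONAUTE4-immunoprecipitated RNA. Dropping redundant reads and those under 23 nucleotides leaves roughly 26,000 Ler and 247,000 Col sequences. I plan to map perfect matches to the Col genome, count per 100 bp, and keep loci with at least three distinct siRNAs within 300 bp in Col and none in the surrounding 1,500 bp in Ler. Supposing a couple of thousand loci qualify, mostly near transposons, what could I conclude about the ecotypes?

My first question is how often a locus would have no Ler sequences if the ecotypes were identical. The Ler set is about 0.105 times the size of the Col set, so a locus with three Col siRNAs should yield only about 0.3 in Ler. On a rough Poisson estimate, I would see none 73% of the time. With ten Col siRNAs that is still 35%, and it takes nearly thirty to get below 5%. The wider Ler window helps where neighbouring sequence also makes siRNAs, but does little for isolated, weak clusters. Since weak clusters are common, sampling alone could plausibly supply most of a couple of thousand hits.

Next I consider the mapping. A Ler siRNA carrying one difference from Col is discarded, so an active but diverged locus can appear silent. That loss is probably modest across ordinary sequence but greater around transposons, some of which are absent from Ler altogether. It pushes in the same direction as the depth imbalance.

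I also cannot separate ecotype from library preparation. AGO4 immunoprecipitation enriches relevant siRNAs, but it selects a subset and cannot be assumed to offset a tenfold shortfall. Nor does proximity to transposons reassure me, because that is where most 24-nucleotide siRNAs arise, so false positives would lie there too.

I would conclude only that these loci were detected in Col and not in this Ler sample. The count would not show how widely methylation targets differ, and many of the loci are probably shared. I would repeatedly draw 26,000 Col sequences as a mock Ler set, ideally splitting the reads before collapsing duplicates, and run the filter against the remainder to gauge the background. Then I would prioritise strong clusters in sequence conserved between both genomes, especially those present in Ler but absent from the much deeper Col set, and test them with matched small RNA libraries and bisulfite sequencing.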